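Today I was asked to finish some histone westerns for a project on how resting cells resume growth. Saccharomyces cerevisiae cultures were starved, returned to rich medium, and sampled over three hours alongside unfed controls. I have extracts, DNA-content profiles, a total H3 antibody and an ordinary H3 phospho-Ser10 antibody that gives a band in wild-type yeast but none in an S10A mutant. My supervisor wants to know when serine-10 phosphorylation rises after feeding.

These cells are budding yeast, which lack the H3 lysine-9 methylation system found in mammals and fission yeast. That settles my choice of probe. In starved human fibroblasts given EGF, I would worry that the new phosphate lay beside dimethylated lysine 9, hidden from many ordinary antibodies. Accounts of that effect are inconsistent, so there I would test it by blotting for H3K9me2S10ph and S10ph side by side. Here there is no dimethylated pool to hide a response, and I can use the antibody I was given.

I will block with BSA, find the linear range with serial dilutions, and keep the S10A extract as my negative control. For each sample, I will take the ratio of phospho-Ser10 to total H3 and divide it by the mean ratio in the matching unfed controls. I will plot independent cultures against time, next to their DNA profiles, because this phosphorylation also rises as cells reach mitosis. Then I can report the timing directly from those curves.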